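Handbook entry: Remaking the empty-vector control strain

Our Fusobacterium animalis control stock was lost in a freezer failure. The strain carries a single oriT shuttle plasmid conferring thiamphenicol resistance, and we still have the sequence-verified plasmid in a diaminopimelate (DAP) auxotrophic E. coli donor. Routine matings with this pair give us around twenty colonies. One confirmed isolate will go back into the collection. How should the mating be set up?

Only one isolate is needed. Low transfer efficiency becomes limiting when you need many independent transconjugants, which justifies larger cultures and a 15-minute recipient treatment with 12% ethanol, followed by washing. Here the routine yield is ample.

1. Wash and mix both cultures as usual, so that no antibiotic carries over.
2. Mate anaerobically at 37°C for 18 to 20 hours, supplying DAP to sustain the donor.
3. Select anaerobically on DAP-free thiamphenicol agar to exclude both parents.
4. Restreak and genotype a few colonies to confirm their identity, then freeze one.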